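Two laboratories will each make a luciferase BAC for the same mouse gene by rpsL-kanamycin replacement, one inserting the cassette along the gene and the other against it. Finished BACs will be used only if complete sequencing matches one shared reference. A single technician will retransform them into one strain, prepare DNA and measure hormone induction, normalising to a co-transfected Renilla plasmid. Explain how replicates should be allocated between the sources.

Model answer: Uneven transfection is the usual worry, but the Renilla normalisation addresses it.

The routes differ in a temporary part, and such a part can matter because cells have to maintain it. At human transthyretin, for unknown reasons, this cassette gives stable intermediates only when opposed to the gene. One laboratory could likewise struggle to recover its intermediate here.

That effect, however, decides whether a finished BAC is obtained. The assay admits only finished BACs of identical sequence, grown in the same strain, so the departed cassette's direction cannot alter induction. Treat qualifying BACs as one construct, whichever laboratory supplies them. Replicate as usual with independent DNA preparations and transfections on separate days, each including treated and untreated wells, with no extra replicates or analysis term for cassette orientation.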